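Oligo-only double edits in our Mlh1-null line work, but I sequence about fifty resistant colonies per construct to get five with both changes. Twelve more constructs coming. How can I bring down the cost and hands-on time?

The biggest saving is probably to improve co-editing. The likeliest reason for 10% is that the oligo is trimmed and loses the unselected change. Use a 25-mer with the selected change central as a locked nucleic acid (LNA). If the other change is in the 5' arm, keep it as DNA and make the three linkages immediately 3' of it phosphorothioate (5-6, 6-7 and 7-8 for base 5). That arm appears to be cut internally, so end protection may give more colonies without improving the fraction of doubles. In the 3' arm, make the changed base an LNA, with no protection further out.

Put the changes as close together as the design permits and try both strands. If protection fails, try leaving at least 15 bases beyond each. Also check a mock plate, because spontaneous resistance in an Mlh1-null line can waste picks, although your existing traces will show whether the selected edit is missing.

The gain may vary with locus and spacing, so I'd test three or four designs, including your current one, on two constructs before ordering the rest. Count and pool the resistant colonies from each and sequence the pool, using amplicon sequencing because Sanger is unreliable around 10%. Reaching 70% would let you sequence ten colonies with a 95% chance of at least five doubles.

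Where doubles stay rare, stop sequencing colonies blind. At 10% you need about 30 colonies for a 95% chance of one double, or about 50 for two, so decide whether you really need five. Two or three independent clones usually suffice.

Pick into 96-well plates, freeze a replica and make crude proteinase K lysates. Screen by allele-specific PCR, with the primer's 3' end on the unselected change, then Sanger sequence only the positives using primers outside the oligo. A deliberate mismatch two or three bases from that end improves discrimination, and parental lysate checks it. If the change creates or destroys a restriction site, a digest needs less optimising. That takes you from roughly 600 sequencing reactions to about 40. If twelve separate assays sound tedious, barcode the amplicons by well and plate and put everything on one shared sequencing run, which is especially attractive when the constructs share an amplicon.

Run the remainder in batches of four, keeping spare colonies frozen as a pool. For any construct that stays below a few percent, switch to prime editing, which works well without mismatch repair.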